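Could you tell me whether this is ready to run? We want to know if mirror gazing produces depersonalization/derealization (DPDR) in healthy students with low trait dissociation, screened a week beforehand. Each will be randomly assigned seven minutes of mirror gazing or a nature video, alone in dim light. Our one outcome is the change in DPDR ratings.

I paused over the video, because your baseline is an experience in its own right. A control that moves people in the same direction as the treatment takes its own effect out of your estimate. Solitary nature viewing in dim light does this: it raises DPDR in average and high dissociators, and so can conceal what the mirror does.

For that to hurt you, though, the video has to move your measure in your participants. In low dissociators it raises absorption, which you aren't measuring, while its known effect on DPDR belongs to people you aren't recruiting.

So keep the video and go ahead. Match the room, lighting and seven minutes, and compare the two groups' changes. Low scorers may respond little to the mirror too, which would be a fair answer to your question.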